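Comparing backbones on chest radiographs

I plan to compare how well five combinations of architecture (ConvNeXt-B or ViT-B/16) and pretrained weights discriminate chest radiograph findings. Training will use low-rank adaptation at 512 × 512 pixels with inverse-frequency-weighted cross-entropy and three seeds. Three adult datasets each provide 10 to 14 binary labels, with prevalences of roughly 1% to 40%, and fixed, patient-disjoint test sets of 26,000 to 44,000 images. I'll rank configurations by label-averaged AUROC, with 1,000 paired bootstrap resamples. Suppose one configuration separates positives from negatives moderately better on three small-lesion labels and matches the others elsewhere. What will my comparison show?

The size of the expected signal comes first. If a moderate advantage means roughly 0.03–0.05 AUROC on each of three labels, averaging over 10 to 14 labels reduces it to about 0.006–0.015. The question is whether that diluted gain exceeds the noise.

At 1% prevalence, the test sets contain 260 to 440 positives, giving a rough standard error of 0.01–0.015 for a single label's AUROC. Common labels are measured much more tightly. Pairing removes shared case difficulty, and averaging across labels should bring the standard error of the difference to roughly 0.001–0.003. Seed variation, which the test-set bootstrap does not capture, is plausibly of similar size. The expected gain is therefore generally several times the noise, although an advantage of only 0.01 per label would be marginal.

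Rarity raises a second concern, because a good AUROC can coexist with poor precision. At 1% prevalence, 80% sensitivity and 90% specificity give a precision of only about 7%. However, AUROC measures how positives rank against negatives and does not depend on prevalence itself, and all configurations face the same cases. A precision-based ranking could reverse if the ROC curves crossed substantially at low false-positive rates, but nothing in the supposed improvement suggests that. Low precision would limit clinical use without making the discrimination advantage an artifact.

The comparison should therefore rank the better configuration first, by a small margin equal to three-tenths to three-fourteenths of its average gain on those labels, or roughly 0.01 AUROC. Paired intervals will probably exclude zero in datasets containing all three labels, with a proportionally smaller lead wherever fewer appear. Reporting per-label differences beside the average will show that the advantage lies in the small lesions and that the configurations match elsewhere.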